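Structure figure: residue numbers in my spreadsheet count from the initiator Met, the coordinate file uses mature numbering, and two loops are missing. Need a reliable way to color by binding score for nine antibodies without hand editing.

Use a script to build one mapping from spreadsheet positions to structure residues, then reuse it for all nine antibodies. Mature numbering usually means subtracting the signal peptide length, which you can check against UniProt and the file's DBREF record. Missing loops normally leave gaps in the numbering, so they don't change the offset.

Have the script compare your wild-type amino acid with the structure's at every mapped position and stop on any mismatch. If a constant offset fails, align the full sequence to the chain with Biopython, or use the SIFTS mapping for a deposited structure.

Export a CSV with position, wild-type residue and nine score columns. In PyMOL, loop over the antibodies, create one object each, and load that antibody's scores into a dictionary called stored.scores, keyed by mapped residue number as a string. With obj holding only the antigen chain, run cmd.alter(obj, "b=stored.scores.get(resi,-999)"), then cmd.spectrum("b", "red_white", obj, minimum=0, maximum=100), assuming scores are percent of wild type. Finish with cmd.color("gray50", obj + " and b < -900") so untested residues can't pass for hits.

Keep the same scale and view for every panel. Print any scored positions that lack coordinates and mention them in the legend, because an epitope in a missing loop would otherwise silently disappear.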